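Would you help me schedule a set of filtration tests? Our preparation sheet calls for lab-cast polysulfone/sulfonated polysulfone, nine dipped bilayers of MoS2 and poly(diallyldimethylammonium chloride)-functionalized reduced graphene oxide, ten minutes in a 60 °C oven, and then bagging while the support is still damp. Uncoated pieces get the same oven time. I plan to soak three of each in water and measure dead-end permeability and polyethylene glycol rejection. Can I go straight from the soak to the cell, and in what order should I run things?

Yes, mount them straight from the soak, and precompress every piece at 60 psi until its flow is steady. That matters most here, because a membrane that is still compacting gives a drifting permeability.

Soaking is a problem for these MoS2 multilayers when they have never been dried, since part of the film can then peel off the support. Your preparation already includes ten minutes at 60 °C, which largely prevents that whether it acts through closer contact or through heat. Your ordinary plan is the right one.

1. Soak the coated and uncoated pieces in deionized water as you intended, so that they are fully wetted.
2. Seat one in the cell with its active face toward the feed, and note the area exposed inside the seal.
3. Fill with water and precompress as above.
4. Lower the pressure to 40 psi, let the flow settle, and weigh the permeate over several timed intervals.
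5. Divide permeate volume by area, time and pressure to obtain permeability. For units of liters per square meter per hour per bar, enter the pressure as 2.76 bar.
6. Replace the water with 300 mg/L of 3350 Da polyethylene glycol and filter at the same pressure with stirring. Discard the first permeate, which is diluted by water in the outlet, and then sample both permeate and feed.
7. Calculate rejection as one minus the ratio of permeate concentration to feed concentration.
8. Rinse the cell and repeat with the next piece.

Your uncoated pieces are the proper baseline because they share the coated ones' oven history. Water comes before the polymer solution so that retained solute doesn't affect the clean-water figure. Run all six pieces in this way, and report the mean and spread of permeability and rejection for each set.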